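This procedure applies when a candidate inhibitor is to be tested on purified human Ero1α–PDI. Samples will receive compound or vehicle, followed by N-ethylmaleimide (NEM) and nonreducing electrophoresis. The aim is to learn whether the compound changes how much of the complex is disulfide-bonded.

1. Record every wild-type linked percentage as a minimum. Even without compound, this 1:1 complex runs only about 15% linked, compared with about 90% when PDI's resolving Cys400 becomes alanine. A difference between two minima does not establish a difference in bonding.

2. Run an equal, reduced portion of each sample. This estimates the partner ratio and reveals how much protein the linked band leaves unexplained.

3. Include C400A complex with compound and with vehicle, to see whether any effect needs Cys400. Avoid C56A as the reference, because it forms a faster, non-native species.

4. Block all unreduced samples together in 20 mM NEM for 10 minutes at room temperature, then heat in nonreducing SDS buffer for 5 minutes at 95°C. Matched handling keeps the lanes comparable.

5. Tabulate ratios and mutant values apart from the minima, because neither measures wild-type bonding.

6. If the compound reproducibly changes the band, log it as "alters linkage recovered after NEM" and advance it to an activity assay.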